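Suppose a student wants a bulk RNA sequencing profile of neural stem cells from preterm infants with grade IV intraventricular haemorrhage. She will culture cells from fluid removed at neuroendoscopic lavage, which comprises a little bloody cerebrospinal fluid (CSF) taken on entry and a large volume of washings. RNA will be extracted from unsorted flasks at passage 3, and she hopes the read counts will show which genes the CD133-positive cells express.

Why would the abundant washings give a misleading profile?

Bulk sequencing averages the whole flask, and only about a quarter of lavage-derived cells are CD133-positive at passage 3. Cultures from CSF drawn before irrigation reach about two thirds.

Should she combine the fluids to get more RNA?

No. Pooling would probably reduce the share of the cells she wants to study.

What should she arrange?

She should ask the surgeon beforehand to collect the first CSF in a separate labelled syringe, before irrigating, and sequence cultures grown solely from it.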